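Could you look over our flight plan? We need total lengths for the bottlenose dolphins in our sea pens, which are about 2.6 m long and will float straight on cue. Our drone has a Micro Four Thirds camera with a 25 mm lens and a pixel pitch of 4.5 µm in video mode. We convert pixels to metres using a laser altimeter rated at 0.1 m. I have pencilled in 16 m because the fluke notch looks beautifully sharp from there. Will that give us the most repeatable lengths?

Start at 45 m instead. Expect a third to a half of the scatter, with similar mean accuracy.

Any percentage error in height becomes the same percentage error in length. Tilt and bad returns from water can make effective height error 0.3–0.4 m despite your rating. At 16 m that is about 2%, outweighing marking and posture errors in straight animals.

Calibrate the lens, correct for tilt if the laser is fixed to the airframe, and smooth spurious readings. Then photograph a measured, dolphin-sized float in separate hovers at several heights, calculate the mean and standard deviation (CV) of relative error at each, and fit:

CV² = (s/H)² + (kpH/(fL))² + c².

Height H, pixel pitch p, focal length f and length L are in metres. Get marking error k, in pixels, by remarking images. The fit estimates height error s and constant variation c.

Fly near H = √(Lfs/(kp)), within permitted, tested heights. With k = 2 and s = 0.35 m, that is 50 m.

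The expected gain rests on limited evidence, so confirm bias, scatter and landmark visibility on fresh flights.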